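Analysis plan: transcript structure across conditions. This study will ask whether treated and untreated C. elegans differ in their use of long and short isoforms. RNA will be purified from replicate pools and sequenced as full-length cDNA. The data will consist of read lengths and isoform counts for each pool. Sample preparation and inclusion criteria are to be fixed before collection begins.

The natural first choice would be to lyse the animals with heat, detergent and proteinase K, shear them, and admit samples on concentration. That preparation degrades the RNA without much changing the amount recovered. Damaged samples would therefore enter the analysis, where long isoforms would be undercounted.

No sample will undergo heated digestion. Pools will be transferred in 30 µL of RNAlater to 2 mL tubes precooled on dry ice, each containing a 5 mm stainless steel bead. After 15 minutes on dry ice and 2 at room temperature, they will receive 600 µL of RLT and be milled at 50 Hz for 4 minutes. Lysates will be cleared for 3 minutes at 16,873 × g, mixed with one volume of 70% ethanol, and purified on RNeasy Mini columns into 30 µL of water.

Concentration will be used to set library input, and the RNA Quality Number, expected to be near 10, will determine inclusion. Pools scoring 8 or higher will be sequenced, and any others will be replaced with fresh extractions.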